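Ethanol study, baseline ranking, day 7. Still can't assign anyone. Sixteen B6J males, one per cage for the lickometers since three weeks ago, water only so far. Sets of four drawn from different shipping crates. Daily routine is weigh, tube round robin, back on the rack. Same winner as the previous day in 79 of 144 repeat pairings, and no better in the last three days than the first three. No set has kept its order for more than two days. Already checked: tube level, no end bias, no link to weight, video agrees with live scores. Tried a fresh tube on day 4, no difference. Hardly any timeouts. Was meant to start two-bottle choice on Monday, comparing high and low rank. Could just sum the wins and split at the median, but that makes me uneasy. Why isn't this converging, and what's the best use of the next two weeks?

There's probably no hierarchy to converge on. These singly housed strangers meet only in the tube, which likely gives too little territorial interaction to establish one. Repeat winners in 79 of 144 pairings is 55%, consistent with chance, so a median split would mostly divide noise.

Postpone Monday and add resident-intruder encounters, keeping single housing. Isolated males may fight seriously, so check protocol coverage, agree on separation criteria with the vet and supervise.

On days 1 to 6, have each pair meet once in each male's home cage for 30 to 60 minutes under dim red light, twelve encounters per set. Score fleeing, avoidance and defensive postures. A mouse's share of the pair's defensive time predicts rank better than attacks, with more defensive mice ranking lower.

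On days 7 to 14, run two tube round robins daily, reversing the order in the second. Results with this approach vary between labs, so check that repeatability rises well above chance and require the same ranks for at least four consecutive round robins. Recheck water baselines before ethanol, since defeat can alter drinking, and rank weekly.

Four sets give at most four top and four bottom mice. Eight pairs would give eight of each.

If ranks don't settle, try cohousing, ideally former cagemates, in clean cages. Watch closely, especially for the first 48 hours, and allow about a week before retesting. You'd need RFID lickometers or short daily individual drinking sessions.

If you can't delay, start two-bottle choice on Monday without the rank comparison, and study rank in a new cohort.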